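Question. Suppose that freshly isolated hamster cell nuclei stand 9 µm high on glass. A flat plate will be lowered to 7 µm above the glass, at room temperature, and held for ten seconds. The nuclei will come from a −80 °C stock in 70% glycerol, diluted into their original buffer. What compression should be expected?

Model answer. Subtracting the gap from the height assumes that a dimension recorded before a treatment still holds once the treatment is withdrawn. Specimens do not always return to their starting state, and a fixed setting cannot adjust for that.

The nominal compression is 2 µm. Yet nuclei from one human line, stored this way, can stay about a third shorter and a quarter narrower, by an unknown mechanism. If hamster nuclei behave similarly, which is only a suspicion, they will stand about 6 µm high. The plate would miss many, and negligible force could be misread as extreme softness.

Expect possibly no compression, and settle the matter beforehand. Measure at least 20 fresh and 20 thawed nuclei from one preparation, on glass in the final buffer at the working delay. Then set each gap from that thawed nucleus's own height, and compare stiffness only among nuclei stored alike.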